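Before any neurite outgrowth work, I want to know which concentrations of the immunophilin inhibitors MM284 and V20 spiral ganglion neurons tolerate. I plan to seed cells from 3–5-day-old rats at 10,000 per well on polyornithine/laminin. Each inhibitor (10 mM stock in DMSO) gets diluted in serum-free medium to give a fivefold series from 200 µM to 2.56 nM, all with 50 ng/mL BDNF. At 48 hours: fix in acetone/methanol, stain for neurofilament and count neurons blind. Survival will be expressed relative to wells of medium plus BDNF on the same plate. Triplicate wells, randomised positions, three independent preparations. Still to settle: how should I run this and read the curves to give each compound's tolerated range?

Add a matched DMSO series, with BDNF, to every plate, and compare each inhibitor dose with its own vehicle. Plot both against medium plus BDNF as well. Average the triplicates and treat the preparations as n = 3. Define the tolerated range as extending to the highest dose at which survival consistently meets a preset margin, say 80% of vehicle, provided that vehicle is itself harmless.

The reason is that 200 µM from a 10 mM stock carries 2% DMSO, enough over 48 hours in serum-free medium to make some neuronal loss likely. At 40 µM it is 0.4%, which is borderline, and at 8 µM and below it is at most 0.08%, which should be negligible. Solvent rises in step with inhibitor, so against medium alone both curves could fall at the top even if neither compound were toxic.

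Loss beyond the matched vehicle points to the compound. If 2% DMSO alone reduces survival, record 200 µM as unresolved and retest from a more concentrated stock, solubility permitting.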